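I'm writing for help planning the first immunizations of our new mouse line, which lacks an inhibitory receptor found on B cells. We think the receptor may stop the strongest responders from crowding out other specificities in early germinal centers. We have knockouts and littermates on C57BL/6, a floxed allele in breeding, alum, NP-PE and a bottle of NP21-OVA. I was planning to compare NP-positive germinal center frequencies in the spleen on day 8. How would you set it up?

Keep that bottle for studying NP response size or affinity maturation. Its high avidity already shuts out most competitors in normal mice, so your hypothesis could be right and the groups still look alike. The choice of antigen matters more than anything else below.

1. Prepare lighter conjugates. React OVA (10 mg/mL, carbonate buffer, pH 8) with roughly 1, 5 and 10 molar equivalents of NP-OSu (100 mM in DMSO) at room temperature overnight. Discard any precipitate and dialyze against PBS.

2. Calculate NP per OVA from (A430/4230)/(A280/30590). Expect OVA binders to predominate near 3 and NP binders near 9.

3. Verify every batch in wild-type animals, injecting 100 µg intraperitoneally with an equal volume of alum and reading spleens on day 8. Proceed only when you have a pair with opposite dominance and a clear minority population in each.

4. Immunize both genotypes with each member of the pair. Make fresh tetramer from singly biotinylated OVA and streptavidin-PE (4.1:1 molar, two hours on ice). Stain one aliquot with it and another with NP-PE, and gate live B220+ Fas+ GL7+ cells.

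5. Compare the ratio of normally dominant to subdominant binders, with one value per animal. Include the separate frequencies, their total and germinal center size, which may stay flat while the balance moves.

6. Look for the reversal. Your hypothesis predicts that knockouts favor OVA more at low loading and NP more at intermediate loading. A gain for one specificity under both points toward repertoire or antigen-specific causes.

7. Count naive precursors, assay anti-NP and anti-OVA serum IgG1, and use ELISA to rule out masking of OVA epitopes.

8. Use your floxed line to test whether the effect is B cell intrinsic, allowing that it may be partial. Mixed chimeras pit genotypes against each other and can miss altered immunodominance.

Support for this design comes from a single gene and time point. The ratio may be set before germinal center entry, and sequence diversity and later selection need their own experiments.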